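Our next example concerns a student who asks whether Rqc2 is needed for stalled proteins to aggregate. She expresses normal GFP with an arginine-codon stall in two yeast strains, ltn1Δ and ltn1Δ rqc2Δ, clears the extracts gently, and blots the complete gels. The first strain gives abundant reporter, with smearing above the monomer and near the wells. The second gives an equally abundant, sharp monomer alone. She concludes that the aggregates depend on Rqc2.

A hasty verdict would dismiss her blot because GFP reporters can miss aggregates. That worry belongs to cells with active Ltn1, where you remove lysines to protect the chain and find that lysine-free GFP accumulates poorly. There you would want a more tolerant carrier, such as Protein A ZZ.

But both her strains lack Ltn1, and her GFP keeps its lysines and is plentiful. The ordinary reading holds: without Rqc2, the chains remain while their tails and aggregates disappear. She should keep her reporter and repeat the blot with independent cultures.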